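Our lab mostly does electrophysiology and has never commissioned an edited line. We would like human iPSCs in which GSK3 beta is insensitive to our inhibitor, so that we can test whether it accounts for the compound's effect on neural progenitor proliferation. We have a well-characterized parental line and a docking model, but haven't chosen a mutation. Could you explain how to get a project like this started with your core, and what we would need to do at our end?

Start by sending us the inhibitor details, docking model and proliferation dose-response data for a planning meeting. We'd validate a mutation before editing, because the main risk is a variant that resists the compound but no longer works normally.

At your end, there are three jobs:

- Shortlist three to five substitutions with us or a structural colleague. The gatekeeper, Leu132, is worth considering, along with residues contacting the inhibitor but not ATP.
- Test them in a kinase assay or transfected HEK293 cells, which can be outsourced. Aim for near-normal phosphorylation of a separate substrate, per amount of enzyme, and at least tenfold resistance.
- Supply low-passage, mycoplasma-free iPSCs with a recent karyotype and culture protocol, and check that consent and approvals cover editing.

We would then design the guide and repair template, edit with Cas9, isolate clones, and check genotype, karyotype and pluripotency, including hidden deletions that mimic homozygosity. Plan on two or three homozygous clones plus unedited clones from the same process. Three to five months is typical once the mutation is chosen, with timing and cost to be agreed.

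Meanwhile, establish an EdU assay and a pathway readout such as AXIN2 expression, ready for three independent differentiations.

Most GSK3 inhibitors also block GSK3 alpha. Rescue would therefore show that beta inhibition is necessary, though not that it is sufficient. Failed rescue is ambiguous, because cells with weakened beta might grow normally by relying on alpha. To check, compare edited and unedited cells using an alpha-selective inhibitor and an alpha-sparing beta inhibitor that the mutant resists. Extra sensitivity to only the first suggests compensation.

If no mutation behaves, unrelated inhibitors plus knockdown of each paralogue are the fallback.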